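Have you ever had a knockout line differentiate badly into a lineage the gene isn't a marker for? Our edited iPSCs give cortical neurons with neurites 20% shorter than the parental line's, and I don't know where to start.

It's a familiar result in iPSC work, and a gene needn't be a marker of a lineage to matter there. My first bet, though, is clonal or differentiation variation, because unedited subclones can easily differ from their parent by 20% in neurite length.

Start by comparing two or three independent knockout clones with unedited clones that went through the same editing process, across three side-by-side differentiations. Match passage, coating and plating density, and measure blind at fixed times, such as two and seven days after replating. Analyze by clone and differentiation, since individual neurons aren't independent replicates. If you have only one clone, a pooled knockout or CRISPRi in the parental line is a quicker independent test. Check copy number too, including the common 20q11.21 gain that karyotyping often misses, and replace abnormal clones.

The next possibility is that the cells differentiate more slowly or into a different mixture, so you're measuring younger or different neurons. Stain for PAX6 and FOXG1 around days 15 to 20, then TBR1, CTIP2 and MAP2 around days 35 to 45. If those differ, investigate the progenitor stage. NGN2 induction largely bypasses it, so normal neurites after induction would support an early defect.

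If identity and timing look normal and the phenotype follows genotype, you may well have a real role in outgrowth. Measure the gene's expression in parental iPSCs, progenitors and young neurons, since modest or brief expression can be enough, and confirm that the knockout loses the protein. Rescue by correcting the edit or restoring expression at that stage would be the strongest evidence.

Before growing anything, plot neurite length against local cell density in your existing images. Poorer survival after replating can shorten neurites by itself. If density looks responsible, plate a few labeled cells of each genotype onto matched lawns of unlabeled control neurons and see whether the difference remains.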